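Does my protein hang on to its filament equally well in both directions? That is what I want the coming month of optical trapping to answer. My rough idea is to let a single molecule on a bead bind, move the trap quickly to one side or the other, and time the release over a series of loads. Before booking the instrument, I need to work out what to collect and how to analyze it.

The claim I want is about the protein, and quick trap moves only tell me how it behaves in one assay. The non-cross-linked mouse dynein stalk fusion is the warning: jumps make it release faster forward, while slow ramps reveal no asymmetry. The cross-linked yeast fusion stays asymmetric under ramps, so I can't predict my own case. I need both protocols on a single preparation.

First I'll collect the jumps and turn the lifetimes into rates for each force and direction.

Then I'll adopt the ramp procedure whole, since the assays differ in what moves, how force develops and how events are analyzed, as well as in speed. That means a fixed trap, with the stage sweeping to and fro along the filament at a nominal 5.6 pN/s. Weak binding calls for around 0.025 pN/nm at 225 nm/s, and strong binding for around 0.06 pN/nm at 90 nm/s.

Only attachments that begin with no load go into the analysis. Lines fitted to the 200 ms before each break give me r(F), the loading rate the bond really felt. I'll estimate the probability density of breaking forces, p(F), and the fraction that makes it to each force, S(F). Then k(F) = r(F)p(F)/S(F), used above 0.5 pN.

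The deciding plot puts jump and ramp rates together for each direction, restricted to forces with enough events from both. If that window is too thin, I have no answer yet.

If there's a gap between them, I'll try changing just the jump's rise time, with the same plateau and few ruptures during the rise. A gap that closes with slower rises would support loading history. One that stays would implicate the remaining differences.

My rule is set in advance. Agreement means I continue with jumps inside the checked range, and disagreement means I write up both results as protocol-dependent asymmetry.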